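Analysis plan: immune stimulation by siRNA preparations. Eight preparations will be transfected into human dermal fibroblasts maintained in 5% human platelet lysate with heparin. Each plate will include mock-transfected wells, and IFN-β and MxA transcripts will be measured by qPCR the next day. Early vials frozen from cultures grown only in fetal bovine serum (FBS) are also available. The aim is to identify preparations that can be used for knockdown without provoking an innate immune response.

The conventional analysis divides each sample by its mock control, which conceals any activation that the two share. In DBTRG-05MG glioblastoma cells, UltraGRO lysate with heparin raises STAT1, STAT2 and IRF3 phosphorylation unprompted, and at 5% it raises IFN-β and MxA transcripts too. If our fibroblasts behave likewise, the mock wells will not represent resting cells. Should a raised baseline compress induction, a stimulatory siRNA would look cleaner than it is, and should it prime the cells, an acceptable one could be rejected.

Because switching is easy here, we will take the precaution of thawing the early vials and running all wells in 10% FBS without lysate or heparin. Interferon-treated wells will confirm that the cells can respond. Any lysate-grown stock needed as a backup will first be tested unstimulated in its usual medium, FBS, and FBS with 2 U/mL heparin. We will measure phospho-STAT1 and both transcripts in triplicate at 24 and 48 hours, relative to never-exposed cultures.

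Preparations will be accepted or rejected on their induction over mock transfection in FBS.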